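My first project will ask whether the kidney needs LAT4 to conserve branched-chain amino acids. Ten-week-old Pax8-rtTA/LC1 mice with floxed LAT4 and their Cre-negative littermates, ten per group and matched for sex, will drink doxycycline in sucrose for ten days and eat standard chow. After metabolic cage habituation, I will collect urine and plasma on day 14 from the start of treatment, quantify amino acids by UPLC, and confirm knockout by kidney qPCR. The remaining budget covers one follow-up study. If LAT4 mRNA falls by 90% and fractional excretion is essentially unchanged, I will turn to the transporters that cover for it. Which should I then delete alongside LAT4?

Before choosing a partner, I need unchanged excretion to mean that the tubule is reabsorbing these amino acids without LAT4. Otherwise I could spend my only follow-up on compensation that does not exist.

Doxycycline and sucrose go to both groups, so they do not worry me much. Pax8-rtTA can also act in some hepatocytes, but fractional excretion accounts for shifts in plasma concentration. Sensitivity seems adequate too: reabsorption is normally around 99%, so losing even a few percentage points would multiply excretion, which ten mice per group should reveal.

What does the qPCR establish, though? A 90% fall shows efficient deletion. It stands in for protein loss when the gene has always been absent, or when enough time has passed for existing protein to disappear. I am sampling fourteen days after the first dose and only four after the last, with recombination occurring somewhere in between. Intestinal epithelium would replace itself within that interval, but adult tubular cells are long-lived, so clearance depends on degradation of a membrane transporter whose half-life I do not know. If it were a week, purely for illustration, at least a quarter would remain even with immediate deletion. Since reabsorption has spare capacity at ordinary filtered loads, that could be enough on standard chow. Residual LAT4 and true redundancy would give me the same result.

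LAT2 with 4F2hc, supported by TAT1, is a plausible alternative basolateral route, but that plausibility cannot distinguish the two explanations. The risk that I would simply have measured too early is too large to justify a second deletion yet. I will save kidney from this cohort for LAT4 immunostaining against the Cre-negative controls, paying particular attention to the proximal tubule. If protein persists, the follow-up goes to repeating the single knockout after a chase of several weeks. Only if it is already gone will I spend that study on deleting LAT2 alongside it.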